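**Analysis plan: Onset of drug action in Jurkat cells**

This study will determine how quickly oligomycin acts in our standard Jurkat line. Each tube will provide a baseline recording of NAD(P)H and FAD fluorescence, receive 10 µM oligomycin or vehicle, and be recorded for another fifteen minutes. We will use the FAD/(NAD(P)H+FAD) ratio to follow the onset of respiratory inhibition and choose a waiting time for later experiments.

Each tube is compared with its own baseline within minutes of dosing, so the inhibition is acute. Higher ratios despite lower respiration can arise with chronic defects, such as impaired mitochondrial DNA replication in activated B cells, where differing results between labs call for a local check. Acutely treated Jurkat cells follow the conventional pattern of rising NAD(P)H and a falling ratio.

We will calculate ratios from live-cell medians in one-minute bins, subtract baseline and correct for vehicle drift. We will interpret the decline as inhibition and adopt the time to plateau as our waiting time.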